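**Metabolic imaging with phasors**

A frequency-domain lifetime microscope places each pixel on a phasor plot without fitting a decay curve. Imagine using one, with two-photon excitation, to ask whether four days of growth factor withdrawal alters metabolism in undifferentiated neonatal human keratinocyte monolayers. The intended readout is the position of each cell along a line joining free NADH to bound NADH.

A phasor combines all the light reaching the detector, so dispensing with a fit does not make it specific to NADH. In these cells, tuning from 725 to 810 nm raises amplitude-weighted lifetime by around half. Keratin is the suspected contributor, since its decay resembles that of bound NADH.

Before comparing treatments, measure fixed fields at 725, 750, 780 and 810 nm under matched power, pulse width and photon numbers. Revisit 725 nm to look for damage, and include fibroblasts in identical buffer.

Movement towards longer lifetimes in keratinocytes alone exposes the problem but leaves its origin open. Movement in both, or an unchanging lifetime near 1.5 ns, is ambiguous and should be handled as interference. A stationary, short-lived cluster supports ordinary analysis at 725–750 nm.

For affected cells, try one wavelength within 720–750 nm, before the movement begins, and detect around 470 nm. The benefit to cellular estimates awaits validation. Present positions along the line as apparent bound fractions, and corroborate the treatment effect by measuring oxygen uptake.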